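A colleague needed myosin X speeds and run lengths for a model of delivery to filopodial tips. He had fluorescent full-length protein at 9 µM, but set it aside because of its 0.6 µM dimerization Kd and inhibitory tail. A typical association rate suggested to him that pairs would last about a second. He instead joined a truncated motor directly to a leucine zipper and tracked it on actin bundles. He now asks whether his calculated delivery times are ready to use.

Those times need checking against native protein, because a fusion that disturbs the antiparallel geometry can halve speed on bundles. Neither a guessed lifetime nor autoinhibition justified skipping it. His stock is mostly dimeric, and only some active pairs need to survive loading.

He should prepare each chamber first, dilute the full-length stock to several nanomolar, and image immediately without cargo. Persistence of stock dimers remains an inference, which he can test by looking for fewer runs from an aged dilution. He should then recalculate delivery using the native speeds and run lengths.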